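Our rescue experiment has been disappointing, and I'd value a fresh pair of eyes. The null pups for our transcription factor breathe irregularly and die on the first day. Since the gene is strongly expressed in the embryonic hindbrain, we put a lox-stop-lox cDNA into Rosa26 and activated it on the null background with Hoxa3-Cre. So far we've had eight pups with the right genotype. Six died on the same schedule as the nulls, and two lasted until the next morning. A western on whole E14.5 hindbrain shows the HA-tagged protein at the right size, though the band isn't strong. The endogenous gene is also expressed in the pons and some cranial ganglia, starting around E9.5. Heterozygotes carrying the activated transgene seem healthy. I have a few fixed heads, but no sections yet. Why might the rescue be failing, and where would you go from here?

My best bet is that Hoxa3-Cre misses cells that need the gene. In order of likelihood:

1. Coverage is wrong. The driver spares hindbrain rostral to r5, including pontine breathing circuits, and some cranial ganglia. The r5/r6 transgene also misses caudal r6, which may supply neurons needed at birth. A broader driver would fix that, though MafB-Cre, which covers all of r6, would still miss the rostral pons.
2. Expression is too low, although untargeted tissue dilutes your western. Try two transgene copies or a CAG-driven version.
3. Expression starts too late, requiring earlier Cre, or the tag or isoform impairs function.

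Section those heads and stain for HA and Phox2b, comparing with endogenous expression in controls, including around the nucleus ambiguus. Missing territories suggest coverage, while uniformly faint staining suggests dose.

Meanwhile, cross to Sox2-Cre for early, ubiquitous activation, checking that heterozygotes tolerate it. Rescue would validate the construct, whereas failure would favour an endogenous-locus knock-in. I wouldn't count the two longer survivors as partial rescue yet.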